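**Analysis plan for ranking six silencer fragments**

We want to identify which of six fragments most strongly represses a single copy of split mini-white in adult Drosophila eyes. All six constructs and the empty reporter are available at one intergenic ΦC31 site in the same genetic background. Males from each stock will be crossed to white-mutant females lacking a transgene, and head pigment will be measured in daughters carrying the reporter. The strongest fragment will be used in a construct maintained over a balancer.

Every measured fly will be heterozygous at the same landing site. Pigment can therefore be compared directly among lines.

More care is needed when heterozygotes are compared with homozygotes to assess pairing-sensitive silencing. At some sites, the empty split reporter gives several times to roughly ten times more pigment with two copies than with one, and expecting a doubling can mask extra repression. Such experiments divide the test line's heterozygote/homozygote ratio by the empty reporter's at that site. Our ranking makes no assumption about two copies, so it needs neither that calculation nor homozygous samples.

The analysis will proceed as follows.

1. We will raise all seven crosses together on the same food and at the same temperature, with independent replicate vials for each.
2. We will collect daughters carrying the reporter and age them to five days, so that differences in age or sex do not enter the comparison.
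3. We will extract 30 heads per replicate in a fixed volume, and process white-mutant females without a transgene in parallel to measure background.
4. We will read all extracts with the same instrument settings and subtract that background.
5. We will divide each fragment's mean pigment by the mean of the empty-reporter heterozygotes. This gives the fraction of pigment remaining. If a fragment gave 0.25, for example, it would have reduced pigment by three quarters.
6. We will order the fragments from the lowest fraction to the highest, showing replicate values and confidence intervals. Fragments that cannot be distinguished given the variation among replicates will be reported as unresolved in rank.

The results will be described as single-copy repression of eye pigment at this landing site. The fragment that consistently leaves the least pigment will go into the new construct.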